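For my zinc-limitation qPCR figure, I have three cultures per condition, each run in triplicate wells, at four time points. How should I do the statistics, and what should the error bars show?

Average the triplicate wells, do the statistics on ΔCq values, and show the variation between cultures. Your n is three per condition, because wells only measure technical precision.

1. Check the wells before averaging. Inspect triplicates spanning more than about 0.5 cycles, and apply one exclusion rule throughout.
2. Calculate ΔCq as target minus reference for each culture at each time. Check that the reference is stable across zinc conditions and time, ideally averaging two or three genes. Use efficiency correction if primer efficiencies differ appreciably.
3. Subtract each ΔCq from the mean ΔCq of one calibrator group, such as zinc-replete cultures at the first time point. This gives log2 fold changes, which suit these tests better than raw fold changes. Do this for the controls too, so they retain their scatter.
4. If you sampled the same cultures repeatedly, run a two-way repeated-measures ANOVA with zinc, time and their interaction, using the Geisser-Greenhouse correction. The interaction tests whether the zinc effect changes over time. With missing values, use a mixed model with culture as a random effect. If each time point used separate cultures, use ordinary two-way ANOVA.
5. Compare limited with replete at each time, applying Holm correction across the four comparisons. Report the differences with 95% confidence intervals, since a nonsignificant result with three cultures can still hide a sizeable effect.

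Plot log2 fold change against time, showing all three cultures as points with the mean ± SD. Don't enter undetected wells as Cq 40; mark them as below detection.

Your legend could read: "Points show independent cultures (n = 3 per condition), each measured in triplicate wells. Lines and error bars show mean ± SD of log2 fold change relative to replete cultures at the first time point." Then name the reference genes, test and correction.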